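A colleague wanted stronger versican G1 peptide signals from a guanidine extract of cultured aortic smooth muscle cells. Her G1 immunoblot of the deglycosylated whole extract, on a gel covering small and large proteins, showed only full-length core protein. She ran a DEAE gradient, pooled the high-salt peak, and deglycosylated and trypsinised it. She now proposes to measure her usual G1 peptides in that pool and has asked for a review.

A hasty review would wrongly send her back to the crude extract for fear of losing G1. That loss arises in proteolytically remodelled material, such as aneurysmal aorta, where G1 has been cut from the glycosaminoglycan-bearing region and elutes early. Her blot shows only full-length protein, so her G1 belongs to molecules whose chains carry them into the high-salt peak. Removing other proteins should therefore help her signal. She should go ahead with the pooled digest and her usual G1 peptides as proposed.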